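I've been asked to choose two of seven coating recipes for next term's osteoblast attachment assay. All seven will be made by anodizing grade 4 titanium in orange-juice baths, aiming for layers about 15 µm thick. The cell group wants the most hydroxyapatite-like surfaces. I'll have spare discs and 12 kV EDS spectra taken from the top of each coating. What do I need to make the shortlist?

My shortlist depends on the Ca/P ranking, and these coatings can read several tenths higher from above than in section. If I simply take the two nearest 1.67, the cells might never meet the mostly hydroxyapatite one.

So I need X-ray diffraction on the intact spares, followed by polished cross-sections. I'll take atomic Ca/P from the outer 2 µm of three line scans per coating. Polishing might remove real surface calcium, so I'll pass along both values. The assay gets the two recipes ranking best in section, with diffraction deciding whether they contain hydroxyapatite.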